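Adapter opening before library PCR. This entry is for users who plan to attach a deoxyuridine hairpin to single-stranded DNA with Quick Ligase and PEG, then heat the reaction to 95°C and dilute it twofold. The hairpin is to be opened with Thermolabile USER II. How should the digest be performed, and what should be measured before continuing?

Direct addition leaves about nine-tenths of ligated product uncut, and the cause is unidentified. Free adapter in fresh buffer cuts almost completely, so it will hide the failure. Instead, measure the ligated band on a denaturing gel against an identically processed no-enzyme sample: cleavage = 1 − (treated/untreated). Retain direct addition only if it works in your exact workflow. Otherwise, column-purify and digest in 1× CutSmart at 37°C for 15 minutes. Use both steps to reach about 85% cleavage, allowing about 10% column loss for picomole amounts near 100 nt.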